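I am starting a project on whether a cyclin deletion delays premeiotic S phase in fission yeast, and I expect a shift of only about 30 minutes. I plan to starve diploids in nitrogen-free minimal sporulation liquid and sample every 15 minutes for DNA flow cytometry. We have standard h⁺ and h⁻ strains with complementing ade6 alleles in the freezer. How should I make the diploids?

Build new parents first. Even wild-type ade6 diploids can include cells that mate or fail to express both mating types, probably through mat1 instability, and these might distort such a small shift.

Use P and M parents carrying the nonswitching H1Δ17 mutation, with a different antibiotic marker linked to each mat1 allele. Mate them on malt extract, streak the next day onto yeast extract with both antibiotics, and pick double-resistant clones. Keep both features, since selection may supply part of the benefit. Synchrony is not ensured, so make both genotypes this way and compare replicate time courses.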